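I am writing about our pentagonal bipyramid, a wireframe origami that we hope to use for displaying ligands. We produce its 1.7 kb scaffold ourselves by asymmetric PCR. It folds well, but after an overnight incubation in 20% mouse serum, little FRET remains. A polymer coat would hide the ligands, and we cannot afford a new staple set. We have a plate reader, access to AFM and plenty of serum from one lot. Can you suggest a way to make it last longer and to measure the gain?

Put phosphorothioate linkages into the scaffold by replacing 20% of the dNTPs with α-thio-dNTPs. Getting that share right matters most. The polymerase will still make useful amounts at 50%, but such scaffolds fold poorly and the particles degrade readily. Folding is already impaired at 35%, possibly through weaker base pairing. Survival peaks at around 15–20%.

1. For each of the four bases, combine 160 µM normal dNTP with 40 µM α-thio-dNTP. This sets the share in the reaction, which need not equal the share incorporated. Since your design is new, also prepare 0, 10, 15 and 35% mixes, keeping each base at 200 µM in total.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify the scaffold. Budget for roughly half a picomole per 50 µL and pool reactions.
3. Fold 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂, making donor-only and donor–acceptor versions.
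4. Compare each batch with the unmodified one by gel and AFM. If you see more unfolded scaffold, reduce the thio share. Do not rely on extra staples to repair it.
5. Incubate both versions in your single serum lot and record donor intensity with acceptor (I_DA) and without it (I_D). Calculate E = 1 − I_DA/I_D at the start and throughout the incubation.
6. Add DNase at the end to find E_digested. The intact fraction at each time is (E − E_digested)/(E_initial − E_digested).
7. Select the level that folds cleanly and survives best, even if another gives more PCR product.

At ten hours, you can hope for about half the particles to remain, against about a quarter without modification. The evidence comes from a single geometry, which is why your own series matters. FRET also sees only the neighbourhood of the dyes, and survival in serum does not establish survival in an animal.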